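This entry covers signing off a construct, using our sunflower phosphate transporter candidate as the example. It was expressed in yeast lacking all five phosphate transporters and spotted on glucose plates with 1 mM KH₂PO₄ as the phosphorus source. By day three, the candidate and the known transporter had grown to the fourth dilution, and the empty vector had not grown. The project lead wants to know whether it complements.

Spots grow on these plates when the introduced protein meets the cell's whole phosphorus demand. Weak candidates can fail that test and need retesting with 1 mM glycerol-3-phosphate. This candidate already grows on phosphate alone, so proceed without the supplement.

1. Photograph the candidate beside its controls, because the blank empty vector ties growth to the insert.
2. Record that it complements, because unaided rescue is the strongest plate result.
3. Use radiolabeled phosphate uptake if proof or kinetics are needed, because growth measures transport indirectly.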